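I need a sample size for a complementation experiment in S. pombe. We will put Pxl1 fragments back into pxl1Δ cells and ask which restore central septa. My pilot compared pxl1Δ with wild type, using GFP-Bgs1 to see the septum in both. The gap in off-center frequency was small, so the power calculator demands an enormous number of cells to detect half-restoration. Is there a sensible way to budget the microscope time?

Redo the pilot before booking that time, because the effect you entered is probably too small. GFP-Bgs1 itself partially rescues pxl1Δ sliding and septation, leaving your fragments less to restore. Wild type cannot get much more centered, so matching tags does not help. Partial rescue has been reported for an rng2 mutant as well.

Stain replicate cultures of both genotypes, with and without GFP-Bgs1, using Calcofluor White. Measure length L and septum-to-nearest-tip distance d, then score the fraction with 100 × (L/2 − d)/L above 10. Subtract the untagged mutant-control difference from the tagged one and attach a confidence interval. A value below zero points to suppression. This check matters because the evidence comes from a single construct.

Then test your fragments with Bgs1 untagged, and power the experiment from that pair. Expect roughly 30% displaced septa in the deletion and almost none in wild type, making half-restoration about 15%. Substitute your own frequencies and allow for variation between cultures. Describe the old pilot as a probable underestimate of Pxl1's contribution, obtained in a GFP-Bgs1 background.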